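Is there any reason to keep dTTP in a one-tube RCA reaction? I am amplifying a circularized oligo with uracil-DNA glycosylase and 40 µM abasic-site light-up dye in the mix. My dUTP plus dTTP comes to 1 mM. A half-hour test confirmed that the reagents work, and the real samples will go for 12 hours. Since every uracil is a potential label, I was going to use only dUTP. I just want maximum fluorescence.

For 12 hours, you probably want about 99% dTTP. Pure dUTP is sensible when you read within an hour, but the ranking flips with time. Its head start lasts something like 100 minutes, and reactions below roughly 2% dUTP ultimately give more light. Even a perfectly reproducible half-hour test cannot reveal that.

Counting uracils misleads because neighboring dyes can quench each other, and dye can run out. With full consumption of your pool, sites exceed dye above 40/1,000, or 4% dUTP. That is only bookkeeping, and the cause of the flip remains unsettled.

To find your setting, make tubes at 0, 0.5, 1, 2, 10 and 100% dUTP within the same 1 mM total. Monitor them for the entire 12 hours and compare the last readings after subtracting the all-dTTP tube. Extend downward if 0.5% is best, then repeat the top condition alongside its neighbors.

Do run the series, because these estimates come from very few conditions. Also, don't reuse 1% for short primer extensions or brief nick translations, where limited synthesis favors plenty of dUTP.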